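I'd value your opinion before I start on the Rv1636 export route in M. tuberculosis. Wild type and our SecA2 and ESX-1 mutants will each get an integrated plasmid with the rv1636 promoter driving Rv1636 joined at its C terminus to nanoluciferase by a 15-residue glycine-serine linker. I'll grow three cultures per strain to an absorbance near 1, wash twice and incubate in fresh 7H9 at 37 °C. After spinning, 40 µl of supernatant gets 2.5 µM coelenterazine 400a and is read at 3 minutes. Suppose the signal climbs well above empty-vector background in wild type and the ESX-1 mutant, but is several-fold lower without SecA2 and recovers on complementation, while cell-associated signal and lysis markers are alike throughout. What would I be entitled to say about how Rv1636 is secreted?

The main question is whether the fusion behaves like native Rv1636. Nanoluciferase could hinder export, but a strong supernatant signal shows it has not blocked release. For the tag to explain your result, it would have to confer SecA2 dependence itself, which is unlikely for a reporter with no signal peptide. An immunoblot for intact fusion and native Rv1636 would be useful confirmation.

Differences in expression or leakage would have to be several-fold to account for the drop, and your matched cell-associated signals and lysis markers argue against both. Complementation ties the defect to SecA2 itself.

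You would be entitled to say that Rv1636, measured as a nanoluciferase fusion, is secreted in a largely SecA2-dependent manner and does not require ESX-1 under these conditions. That makes it a good candidate SecA2 substrate. It does not show that SecA2 recognises it directly, since SecA2 could export something else needed for its release, and the residual signal in the mutant could reflect either basal leakage or less efficient export. I would go ahead with the design.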